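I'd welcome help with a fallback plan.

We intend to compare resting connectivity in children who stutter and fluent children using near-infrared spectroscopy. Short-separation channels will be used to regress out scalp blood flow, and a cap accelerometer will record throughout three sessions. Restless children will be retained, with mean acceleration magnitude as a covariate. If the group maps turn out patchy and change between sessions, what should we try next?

Most people would suspect scalp circulation, but your short channels already address that.

I would examine the step where a fluctuating nuisance becomes one number. A mean can't distinguish brief violent events from constant mild ones, and an instrument may respond very differently to the two. A child's sudden turn might shift the optodes when gentle rocking doesn't. Such differences could inflate or mask a contrast that you would attribute to stuttering.

For your instrument this needs checking. In fMRI, mean framewise displacement misses reproducible dimensions of head motion, including spikiness, spectrum and autocorrelation, so try the remedy used there. Describe each accelerometer trace by its size, skewness, maximum, frequency balance and persistence. Average over sessions, standardize across children, and compare the groups on the principal components. Covary about five initially. Then use a permutation test to ask whether the features predict the remaining connectivity, and add components for as long as they do.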